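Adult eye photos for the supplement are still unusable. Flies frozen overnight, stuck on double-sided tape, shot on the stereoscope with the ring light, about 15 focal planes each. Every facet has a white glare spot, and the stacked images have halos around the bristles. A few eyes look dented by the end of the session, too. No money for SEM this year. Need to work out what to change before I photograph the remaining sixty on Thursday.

Diffuse the light first, because the bare ring light causes the glare and worsens the halos.

1. Surround the fly with a tracing paper cylinder or half a ping-pong ball with a viewing hole, and light it from outside. Lock the exposure just below clipping.
2. The dents are probably from freezing and drying. Use fresh flies, immobilized with FlyNap or brief freezing, five at a time, and photograph within 15 minutes.
3. Take 30 to 40 planes over the same depth. Use Zerene PMax or Helicon method C, which handle overlapping bristles better, or ask to borrow a licence.

Test three spare flies before Thursday. If all sixty are already frozen, thaw small batches in a humid box. If glare persists, cross polarizing film on the light with another piece under the objective.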